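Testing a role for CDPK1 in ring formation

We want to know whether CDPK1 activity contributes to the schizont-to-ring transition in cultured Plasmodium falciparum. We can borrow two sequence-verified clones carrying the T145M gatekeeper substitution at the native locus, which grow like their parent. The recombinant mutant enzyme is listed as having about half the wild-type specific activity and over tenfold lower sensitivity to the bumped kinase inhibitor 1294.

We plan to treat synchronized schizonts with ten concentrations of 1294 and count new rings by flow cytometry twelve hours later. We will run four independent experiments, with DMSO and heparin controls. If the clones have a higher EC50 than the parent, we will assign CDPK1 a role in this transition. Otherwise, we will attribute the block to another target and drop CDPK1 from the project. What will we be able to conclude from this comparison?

The parasites you would borrow are the ones that came through editing, cloning and many growth cycles with a weakened kinase. Their normal growth could mean that half the usual CDPK1 activity is plenty. It could also mean that culture favored parasites that lean more heavily on other signaling, and sequencing the locus cannot distinguish these possibilities.

That matters because your comparison assumes that only CDPK1's drug sensitivity has changed. An obvious candidate for compensation is PKG, which controls egress and also has a small threonine gatekeeper, making it a plausible target of 1294. If the clones depend more on PKG, they could be as sensitive as the parent, or more so, even though CDPK1 normally contributes. Adaptation is not even required for a misleading result. If 1294 blocks another essential kinase at similar or lower concentrations, protecting CDPK1 will rescue few rings.

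The other worries are smaller. A greater than tenfold change in enzyme sensitivity should be visible across ten concentrations and four experiments if CDPK1 alone sets the response. DMSO controls account for baseline differences in ring production, and heparin defines the background without new invasion. Two clones guard against a quirk of one isolate, but both faced the same pressure to compensate.

A reproducibly higher EC50 in both clones would thus be good evidence that CDPK1 contributes to the transition, without separating egress from invasion. An unchanged or lower EC50 would suggest that another target limits ring formation in the mutants. It would leave open what CDPK1 does in the parent. I am confident about that asymmetry, though I cannot tell whether these clones have actually adapted.

Run the comparison, but remove the rule that a negative result ends the CDPK1 work. If there is no upward shift, make that decision by conditionally removing CDPK1 within a single cycle, confirming protein loss in schizonts and counting the resulting rings. That tests its contribution before better-adapted parasites have time to take over the culture.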